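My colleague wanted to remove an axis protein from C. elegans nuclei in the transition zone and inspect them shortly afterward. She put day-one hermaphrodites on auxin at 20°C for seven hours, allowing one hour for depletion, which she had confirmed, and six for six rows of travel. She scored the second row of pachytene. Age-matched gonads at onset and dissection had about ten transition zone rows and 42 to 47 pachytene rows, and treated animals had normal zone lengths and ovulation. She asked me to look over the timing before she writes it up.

The thing to establish in a review like this is which part of the gonad the nuclei crossed. Allowing an hour per row goes wrong within about 20 rows of the end of pachytene. Speed there drops to around 0.8 and then 0.57 rows per hour, so journeys take about half again as long as expected, and each segment needs its own rate.

Her nuclei were scored in the second pachytene row, at least 40 rows from the end. They never approached the slow region, and the ordinary conversion applies. The review goes as follows.

1. Subtract the depletion lag. Seven hours on auxin leaves six hours without the protein.

2. Convert that time to distance. At one row per hour, the nuclei moved about six rows.

3. Count back from the scoring position. Six rows before the second pachytene row is near the middle of a ten-row transition zone.

4. Ask whether the approximation could change the stage. Early nuclei move at about 1.2 rows per hour, which would shift the starting point by only one row or so. It stays inside the transition zone.

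5. Compare the anatomy at the two ages. Pachytene lengthened somewhat, but the transition zone was similar at both times, and the whole path lies in early prophase on either count. If she quotes a fractional position in pachytene, she should give it for both lengths.

6. Consider whether the conditions call for a new speed measurement. These were young hermaphrodites at 20°C, with no sign of altered progression or ovulation, so nothing here demands one.

Her seven-hour treatment stands. She can write that the scored nuclei lost the protein in the transition zone, approximately six rows upstream, assuming about one row per hour and a one-hour depletion lag.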